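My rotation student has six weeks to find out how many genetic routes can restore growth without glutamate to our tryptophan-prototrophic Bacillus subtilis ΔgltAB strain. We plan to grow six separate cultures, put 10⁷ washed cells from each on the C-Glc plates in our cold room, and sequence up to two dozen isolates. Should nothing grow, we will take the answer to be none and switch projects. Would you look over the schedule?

Spend the first day pouring new plates. The cold-room C-Glc contains 25 mM ammonium sulphate, on which an inoculum like yours produces no suppressors in eight days. You could abandon a workable project, because raising the ammonium does produce them, and including urea improves the yield further.

**Preparation:** Make C-Glc agar with a total of 134 mM ammonium sulphate (17.7 g per litre) and 74 mM urea (4.44 g per litre). Add the urea from a filter-sterilised stock after autoclaving. This recipe matters more than anything else in the schedule.

**Day zero:** Plate the six washed cultures as planned and put them at 37°C.

**Day three:** Mark and restreak the first colonies. Expect mainly ansR mutations, which derepress aspartase, sometimes accompanied by a mutation in the fumarase gene citG. Return the plates to the incubator.

**Day eight:** Restreak the latecomers, which can have extra copies of the aspartase gene ansB.

Divide your sequencing slots between early and late isolates from all six cultures, and have the student inspect read depth alongside the variant calls.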